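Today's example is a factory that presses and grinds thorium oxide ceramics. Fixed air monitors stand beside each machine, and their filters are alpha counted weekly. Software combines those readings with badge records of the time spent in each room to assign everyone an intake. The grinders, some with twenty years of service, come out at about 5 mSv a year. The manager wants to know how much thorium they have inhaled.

Those monitors describe the air where they stand. A grinder leaning over the work may inhale several times more, and further counting of the same filters will never reveal it. So keep sampling air, but check the grinders against what is in their bodies.

First confirm that the expected signal exceeds detection limits and dietary background. Then measure thorium in repeated 24-hour urine collections by ICP-MS, and subtract the level in unexposed controls. Use current ICRP models to predict excretion for 1 Bq/day over each career, assuming slow Type S absorption, nose breathing and the measured particle size. Divide the net measurement by that prediction, and you have average intake in Bq/day. Compare it with the air records for those same years. Add lung counting where feasible, because it depends much less on how quickly the oxide dissolves.

If a gap persists, try personal samplers validated for this dust, look for differences between colleagues, and verify the breathing rate. Then reassess each person individually, since no universal multiplier exists.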